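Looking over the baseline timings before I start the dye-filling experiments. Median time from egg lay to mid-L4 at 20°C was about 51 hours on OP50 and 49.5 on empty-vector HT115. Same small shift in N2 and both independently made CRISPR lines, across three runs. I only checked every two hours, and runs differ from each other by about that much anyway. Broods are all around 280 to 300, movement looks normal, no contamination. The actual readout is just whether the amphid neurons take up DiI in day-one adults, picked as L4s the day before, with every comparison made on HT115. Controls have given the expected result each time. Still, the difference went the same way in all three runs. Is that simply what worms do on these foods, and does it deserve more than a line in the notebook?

Yes, small differences in developmental timing between these foods are normal, and a line in the notebook is all this needs. OP50 is an E. coli B strain and HT115 is a K-12 derivative. They differ nutritionally, and slightly faster development on HT115 is commonly seen.

Your shift may well be real, but 1.5 hours is less than your sampling interval and about the size of your variation between runs, so I wouldn't quote it as a measured effect. It also can't bias your comparisons, since all three strains shift together, you restage at L4, and everything is scored on HT115.

For the experiments, I would:

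1. Record something like: "Egg lay to mid-L4 at 20°C was about 51 h on OP50 and 49.5 h on HT115 empty vector, in N2 and both CRISPR lines (three runs, checked every 2 h). Broods and movement were normal."
2. Plan around the HT115 timing, checking plates from about 48 hours and picking by vulval morphology.
3. Keep the interval between picking and staining consistent, with your usual controls alongside.

There's no need for a finer time course. Go ahead with the dye filling.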